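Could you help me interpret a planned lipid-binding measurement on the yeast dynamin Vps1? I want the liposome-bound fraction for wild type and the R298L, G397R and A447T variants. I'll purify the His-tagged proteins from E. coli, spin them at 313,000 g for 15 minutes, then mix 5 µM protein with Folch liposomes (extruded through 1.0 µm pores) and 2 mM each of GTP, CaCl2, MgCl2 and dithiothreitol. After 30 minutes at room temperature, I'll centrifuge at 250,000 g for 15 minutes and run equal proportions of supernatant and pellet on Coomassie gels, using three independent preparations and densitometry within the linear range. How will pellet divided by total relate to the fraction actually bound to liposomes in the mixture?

Suppose the gels are linear and the three preparations agree, yet the variants are ranked wrongly. The step to suspect is the final spin, which collects any sufficiently large particle, whether or not it contains lipid.

The clearing spin removes only material that is already large. Vps1 is a self-assembling dynamin, and it then spends 30 minutes at room temperature at 5 µM with nucleotide and divalent cations, during which new oligomers can form. At 250,000 g for 15 minutes in a small rotor, assemblies of a few tens of Svedbergs will pellet substantially. Lipid-independent pelleting of a few percent would hardly matter, but tens of percent is plausible, depending on salt. Because substitutions can alter assembly, this background need not be equal across variants, and a poor binder that assembles readily could look normal.

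Incomplete liposome recovery would bias the result downwards, but vesicles this large, with calcium present, should pellet well, making that a smaller concern.

Pellet divided by total will therefore probably overestimate the bound fraction, by an amount that may differ for each variant. Each protein needs a parallel liposome-free incubation with identical buffer, GTP, cations and timing. If that pellet is small, subtracting it gives a reasonable estimate. If it is large, subtraction is unreliable because self-assembly and membrane binding compete for protein, and binding should instead be measured by floating the liposomes through a density gradient.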